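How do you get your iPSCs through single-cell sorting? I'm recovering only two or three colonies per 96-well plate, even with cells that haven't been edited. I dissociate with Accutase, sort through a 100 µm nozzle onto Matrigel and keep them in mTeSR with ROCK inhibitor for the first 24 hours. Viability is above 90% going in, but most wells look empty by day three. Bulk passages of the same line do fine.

The likeliest problem is too little support in the first few days. Isolated iPSCs often die in mTeSR once ROCK inhibitor is removed, even when bulk passages are fine. I'd change these, in order:

- Use CloneR2 or the CEPT cocktail. With CloneR2, sort into 100 µL of supplemented medium, feed with it again on day two, and return to plain medium around day four. Leave the plates alone for the first 48 hours.
- Coat with laminin-521 at 5 to 10 µg/mL, which generally supports single cells better than Matrigel.
- Reduce sorting stress. Harvest at 50 to 70% confluence, keep survival supplement in the sample tube, use about 20 psi or less, and get each plate back into the incubator promptly, since the medium turns alkaline in air.
- Check that drops actually land in the wells. Test alignment on the plate lid, including the corners, and spin sorted plates at 100 g for a minute.

On the next run, hand-dilute one plate to one cell per well alongside a sorted plate, remembering that about a third of diluted wells get no cell. If only the diluted plate does well, suspect the sorter. If both struggle, look at the medium and coating.

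Around 20 to 40 colonies per plate is a reasonable target. If you stay well below that, seed 500 to 1,000 cells per 10 cm dish and pick isolated colonies, checking edited clones for mixed genotypes.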